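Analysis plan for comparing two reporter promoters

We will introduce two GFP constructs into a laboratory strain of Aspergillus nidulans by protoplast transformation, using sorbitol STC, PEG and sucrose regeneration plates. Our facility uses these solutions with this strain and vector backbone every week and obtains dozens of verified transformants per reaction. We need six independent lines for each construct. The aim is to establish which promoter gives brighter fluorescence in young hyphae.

Transformation will follow the facility's existing protocol. The buffer sugar becomes a concern when a fungus has no working method, because a borrowed recipe, or a sugar picked for good regeneration, may produce almost no transformants. Under those circumstances we would compare mannitol, sorbitol and sucrose across PEG levels. Our strain already transforms reliably in these solutions, with yields well above our needs, so no such screen is planned.

Both constructs will go into aliquots of one protoplast batch at equal DNA amounts. An aliquot without DNA will check the selection. We will purify resistant colonies, verify integration and copy number, and retain six single-copy lines per construct, all with the insert at the same locus.

Lines will be grown together and imaged at the same age with identical microscope settings. We will subtract wild-type autofluorescence and average the hyphal measurements within each line, treating the independent line as the unit of replication. Log intensities will be compared by Welch's t-test, and we will report the brightness ratio between promoters with its 95% confidence interval.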